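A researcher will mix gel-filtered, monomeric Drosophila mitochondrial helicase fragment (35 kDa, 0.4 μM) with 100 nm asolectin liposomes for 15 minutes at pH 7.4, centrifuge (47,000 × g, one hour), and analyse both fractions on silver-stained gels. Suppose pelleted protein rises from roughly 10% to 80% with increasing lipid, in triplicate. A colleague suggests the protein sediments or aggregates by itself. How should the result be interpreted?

Your colleague's suggestion can be weighed against the titration itself. A 35 kDa monomer sediments at roughly 3 S, so it would travel only about half a millimetre in this spin. Aggregates could pellet, but the protein starts monomeric and dilute, and every tube gets the same protein concentration, incubation and spin. Lipid-independent aggregation, tube sticking and trapped supernatant together are therefore capped at about the 10% seen at the bottom of the series. They can't supply the other 70 percentage points. Aggregation triggered by the liposomes is conceivable, but would itself require an interaction with lipid.

The exact percentages are less secure, because small liposomes may pellet incompletely at 47,000 × g and silver staining has a narrow linear range. Incomplete pelleting would understate binding, and staining errors wouldn't move most of a band from supernatant to pellet.

I would interpret this as lipid-dependent co-sedimentation, showing that the fragment binds asolectin liposomes under these conditions. Use a lipid-free tube as the background, if that isn't already your first point, and report the fractions as approximate. Protein sedimenting or aggregating by itself doesn't explain the result.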